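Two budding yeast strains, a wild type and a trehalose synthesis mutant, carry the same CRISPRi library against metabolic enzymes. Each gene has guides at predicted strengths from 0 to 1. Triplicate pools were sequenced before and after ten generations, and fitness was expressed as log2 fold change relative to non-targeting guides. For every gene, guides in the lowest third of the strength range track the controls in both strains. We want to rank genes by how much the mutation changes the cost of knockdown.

A guide that changes relative abundance by a factor w per generation gives a log2 fold change of g × log2(w) after g generations. Since w depends on strength s, each gene traces a curve f(s). With g equal, d(s) = f_mutant(s) − f_wildtype(s) reflects the change in knockdown cost. Weighting all strengths equally gives A = ∫ d(s) ds from 0 to 1, the signed area between the curves.

It follows that a gap of height h and width x contributes only hx. This causes trouble when weak guides already deplete a gene heavily, because both curves then share a floor and can differ only in a sliver near zero. Such genes need a separate comparison of f(0).

Here the weakest third of guides are harmless in both strains. Thus d(0) is about zero, and differences develop further along the range, where area measures them.

Fit a sigmoid per gene and strain, average d(s) over an even grid, and bootstrap 95% intervals including replicate variation. Rank by A, with negative values indicating greater cost to the mutant.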